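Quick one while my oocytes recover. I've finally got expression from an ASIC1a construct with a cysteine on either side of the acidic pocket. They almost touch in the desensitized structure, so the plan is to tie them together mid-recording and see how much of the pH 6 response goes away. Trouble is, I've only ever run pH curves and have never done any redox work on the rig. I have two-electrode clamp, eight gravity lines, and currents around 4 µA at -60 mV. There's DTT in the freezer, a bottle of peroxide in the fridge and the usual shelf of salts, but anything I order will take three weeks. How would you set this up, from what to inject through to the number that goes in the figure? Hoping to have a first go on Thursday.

I'd use DTT, a brief copper pulse, then DTT again. Cysteines that close may already be bridged, so reduce first. Peroxide can irreversibly oxidize unpaired cysteines, exaggerating the bridge's effect.

1. Inject the double mutant at your working dose, plus wild type and both singles (start making any you lack). Wild type is essential because ASIC1a is itself redox sensitive.
2. Run five lines: pH 7.8 resting buffer, pH 6.0, 10 mM DTT, 1 µM copper sulfate and 1 mM peroxide (30% stock diluted 1:10,000). Make the last three fresh in resting buffer and recheck their pH.
3. At -60 mV, apply pH 6 for five seconds every minute until responses settle.
4. Give DTT for three minutes, copper for 40 seconds, then DTT for five minutes. After each, wash for two minutes and record three responses. Copper may affect ASIC1a itself, so test wild type first. On other cells, substitute two minutes of peroxide.
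5. Run matched buffer-only cells, since ASIC1a runs down.

Reversible loss specific to the double mutant indicates a bridge. Use whichever reagent achieves that while disturbing the controls least. For each construct, calculate R = treated peak/initial reduced peak, corrected for rundown. Plot percent inhibition, 100 × (1 − R_double/R_expected), where R_expected = R_single1 × R_single2/R_wildtype approximates the response without linking. Show recovery alongside, using six to eight oocytes per construct from at least two frogs.

If nothing happens, treat at pH 6.5, where desensitization should bring the pair together. Resist raising the peroxide dose. If cadmium chloride is on your shelf, 10 to 100 µM offers another way to bridge them. Order the crosslinker MTS-2-MTS now as a fallback.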